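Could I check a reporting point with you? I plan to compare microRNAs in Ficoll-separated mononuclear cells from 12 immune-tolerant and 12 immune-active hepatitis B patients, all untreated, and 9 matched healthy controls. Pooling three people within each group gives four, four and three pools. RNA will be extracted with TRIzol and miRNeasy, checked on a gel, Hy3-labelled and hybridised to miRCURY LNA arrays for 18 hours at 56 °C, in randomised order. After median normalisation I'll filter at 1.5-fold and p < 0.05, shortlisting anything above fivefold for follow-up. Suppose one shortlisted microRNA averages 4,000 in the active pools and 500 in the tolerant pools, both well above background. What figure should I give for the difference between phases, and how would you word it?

These arrays and median normalisation were developed for cellular RNA, and they rely on adequate input, comparable labelling and most microRNAs staying similar between samples. Mononuclear cells from two phases of the same infection should meet those conditions. An eightfold normalisation artefact would require a large shift in the bulk of the probes, which is implausible here.

A chance hit among hundreds of probes is possible with four pools per phase. However, 4,000 against 500 is three log2 units, with both signals well above background, whereas technical scatter is usually a fraction of one unit. Randomised order guards against batch effects. One exceptional donor could inflate a pool, but would be unlikely to produce a significant difference across four. Selecting the largest hits may exaggerate their size somewhat, and related microRNAs can share a probe, but neither is likely to create this difference from nothing.

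Unlike a uniform cell line, mononuclear cells are a mixture whose proportions can change with hepatitis activity. The result therefore describes the whole preparation and does not establish induction within a particular cell type.

The figure to give is eightfold (4,000 ÷ 500; log2 ratio 3). Suitable wording is: “The median-normalised array signal for miR-X was approximately eightfold higher in peripheral blood mononuclear cells from immune-active than from immune-tolerant patients (four pools of three patients per phase; unadjusted p = …).” Describe it as a candidate for RT-qPCR confirmation in individual patients.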